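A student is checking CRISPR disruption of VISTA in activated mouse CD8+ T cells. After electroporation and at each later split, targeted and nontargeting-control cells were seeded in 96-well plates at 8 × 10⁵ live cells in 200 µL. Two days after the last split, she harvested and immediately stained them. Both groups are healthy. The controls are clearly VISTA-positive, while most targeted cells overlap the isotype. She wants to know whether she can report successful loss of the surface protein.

Fluorescence in each sample is background plus a signal from surface VISTA. Editing can reduce that signal, but so can culture history. Activated mouse CD8+ cells lose surface VISTA within a day when reseeded below roughly 3 × 10⁶/mL, although they keep it for at least three days when dense. Following a sparse split, even unedited cells can look like knockouts.

Here the seeding concentration was 8 × 10⁵ divided by 0.2 mL, or 4 × 10⁶/mL, in both groups, and staining followed harvest directly. There was no dilute interval. The threshold is approximate and comes from one laboratory, but her positive controls confirm that these conditions preserved the protein.

The ordinary calculation therefore follows. Let B be mean background fluorescence, C the control mean and T the targeted mean, all from live single cells. Normal VISTA signal is C − B, and the remaining signal is T − B. The fractional reduction is thus 1 − (T − B)/(C − B).

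She should report that value with the percentage of negative cells in each group, attribute the loss to editing, and continue with her existing protocol.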